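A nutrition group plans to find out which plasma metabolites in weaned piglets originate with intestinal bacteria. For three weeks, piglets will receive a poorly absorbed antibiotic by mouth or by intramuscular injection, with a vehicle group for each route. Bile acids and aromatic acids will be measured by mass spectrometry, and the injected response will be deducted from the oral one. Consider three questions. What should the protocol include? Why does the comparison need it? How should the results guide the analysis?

Test the injected piglets' feces before using them as a baseline. This answers the first question, on the protocol. Sample those animals and their vehicle controls before treatment and after about a week. Measure the antibiotic, and preferably also fecal bile acids or 16S profiles. Do not depend on sequencing alone.

The second question asks why this is needed. The deduction assumes that injection has no effect on gut bacteria, which poor absorption does not guarantee. In rats, injected antibiotics can lower bacteria-related plasma metabolites much as oral doses do, though often less strongly. Whether that extends to piglets dosed intramuscularly has to be checked. Any bacterial effect in the injected group would be deducted along with the host effects, understating the microbial contribution.

The third question asks how to act on the results. With fecal drug or shifted bacterial readouts, try another route and verify it in turn. With neither, accept the baseline for now, sample again at three weeks and explore host causes. With no fecal results at all, skip the deduction and report each treatment relative to its own vehicle.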